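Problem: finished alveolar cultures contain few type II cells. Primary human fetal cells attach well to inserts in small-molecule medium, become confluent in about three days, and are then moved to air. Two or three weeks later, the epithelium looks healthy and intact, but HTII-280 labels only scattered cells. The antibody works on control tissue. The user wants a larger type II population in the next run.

Keep the next run submerged until day 14, however early it becomes confluent. The first sheet consists of type I-like cells. Type II cells appear on top later and accumulate better under medium, reaching around a tenth of the culture during the second week. Air helps mature that population, but early exposure limits its size.

1. Coat inserts with growth factor-reduced Matrigel and plate 50,000–60,000 cells/cm².
2. Use medium containing CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide from start to finish, renewing it every two to three days. Waiting alone will not help in a standard medium that lets the cells turn spindle-shaped.
3. Maintain liquid on both sides of the membrane for two weeks. Avoid stretching this to three, when the type II fraction tends to fall.
4. Withdraw the apical medium and harvest between days 21 and 28. Under a deadline, use seven days for each phase.
5. Calibrate every new lot by fixing submerged inserts on days 3, 7, 14, and 21. Plot 100 × HTII-280+ cells / total nuclei, and move the airlift to where the curve flattens. Track cells per area as well, because losing other cells also raises the percentage.
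6. Assign identity with HTII-280 for type II and HTI-56 for type I. Widespread SP-B or pro-SP-C is no reassurance, since most immature cells carry both, together with podoplanin and aquaporin 5.
7. Confirm maturation by imaging junctions and measuring phosphatidylcholine. Assay apical washes if you need to show secretion.
8. Run inserts lifted at confluence and inserts never lifted to the same final age. These reveal how much the delay gains and what air itself contributes.

Treat the dates as starting points. They rest on limited evidence from cells of about 20 weeks' gestation and may not suit other media or adult, rodent, or stem cell-derived cultures.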